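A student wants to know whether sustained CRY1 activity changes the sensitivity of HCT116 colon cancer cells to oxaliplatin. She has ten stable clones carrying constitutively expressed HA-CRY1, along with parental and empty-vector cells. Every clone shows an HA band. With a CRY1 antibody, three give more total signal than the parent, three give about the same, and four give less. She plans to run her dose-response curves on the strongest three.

The detail that matters is that CRY1 represses its own gene, and she has expressed it continuously in cells that have the clock's components.

**Question 1. Why might her choice of clones undermine the drug experiment?**

It treats abundance as a measure of activity. By inhibiting CLOCK-BMAL1, the transgene reduces endogenous CRY1 and the PER proteins that shield CRY1 from degradation. Total protein can end up below parental even with over tenfold more mRNA and stronger target repression. Her weakest four could be good clones, and her strongest three have not yet been shown to repress anything. She should not require increased total protein at any stage.

**Question 2. How should she choose the lines to treat?**

She should grow all lines in one format, since suspension can itself lower CRY1, and advance every clone with full-length HA-CRY1, however faint. On an equally loaded CRY1 blot exposed for weak signals, she should quantify the slower tagged band, the endogenous band and their sum. A weakened endogenous band suggests activity.

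The deciding measurement is DBP mRNA in all ten clones against both controls. Relative expression is 2^(−ΔΔCt), where ΔCt is DBP Ct minus reference Ct, and ΔΔCt is clone ΔCt minus control ΔCt. The reference should be nonglycolytic, because CRY can repress glycolysis. She should also look for lower PER1 and PER2 proteins and higher BMAL1. She then ranks clones by reproducible repression and agreement with that pattern, sets cutoffs from control replicate variation, and drops those lacking the protein or a response. Oxaliplatin sensitivity must play no part in the choice.

**Question 3. How should she interpret curves from a repressing clone with low total CRY1?**

They describe cells with increased CRY1 activity. She should check total CRY1 mRNA for silencing and confirm that HA does not obscure the antibody's epitope. Evidence for the protein decrease is limited and clonal variation is possible, so the expression pattern and any drug effect need confirming in independent clones.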